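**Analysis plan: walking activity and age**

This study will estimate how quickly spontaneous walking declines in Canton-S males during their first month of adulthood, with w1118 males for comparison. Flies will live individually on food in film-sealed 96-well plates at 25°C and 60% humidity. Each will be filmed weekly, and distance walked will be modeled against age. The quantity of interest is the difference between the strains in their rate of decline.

The two strains differ in how well they tolerate this housing. Weekly plate changes suit w1118, whereas Canton-S males have lower four-week survival on weekly changes than on changes every 2–3 days. Bigger wells do not remove the problem. Since only living flies supply walking data, replating just at each weekly filming would selectively thin the Canton-S group and could bias its estimated decline.

The more sensitive strain will therefore set the schedule for both. Flies will keep their identifiers across transfers, and filming will always take place one day after a transfer, so that plate age is constant across recordings.

We will fit a mixed model with age, strain and their interaction, allowing for repeated measurements of each fly and for plate group. Dead flies will contribute their earlier recordings and will never be scored as walking zero distance. Survival will be reported by strain beside the activity curves.

All flies, including w1118, will move to fresh plates every Monday, Wednesday and Friday, with filming on Thursdays.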